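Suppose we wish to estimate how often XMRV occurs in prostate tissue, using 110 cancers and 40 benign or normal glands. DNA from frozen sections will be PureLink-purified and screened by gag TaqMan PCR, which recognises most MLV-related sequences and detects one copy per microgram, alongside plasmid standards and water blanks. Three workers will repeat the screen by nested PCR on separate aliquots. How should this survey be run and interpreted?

Your PCR can only count infections if infection is the sole source of its target. That holds for many human viruses, but mouse genomes carry dozens of MLV-related proviruses. One mouse cell contains about 6 pg of DNA, so a fraction of a cell could make your microgram of human DNA positive. Shared cryostats, extraction columns and antibody-based hot-start enzymes can plausibly supply that much.

Water blanks miss anything introduced during sectioning or extraction, and three workers will faithfully reproduce contamination already in the DNA. If cancers are handled more than benign glands, you could even obtain a disease association. XMRV plasmids and 22Rv1 cells pose a second risk, since they give positives without any mouse DNA.

I would therefore change the survey before starting. Cut interleaved cancer and benign samples with fresh blades on mouse-free equipment, carry blank embedding blocks through extraction, test reagent lots, and keep standards and nested products elsewhere. Test every extract for mouse IAP elements, whose roughly thousand copies per genome make this more sensitive than gag, and confirm amplifiability with a human gene. Re-extract positives from untouched tissue in another laboratory, sequence them against mouse proviruses, plasmids and 22Rv1 virus, and require virus-human integration junctions before claiming infection.

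XMRV arose by recombination during xenograft passage in mice and is not an established human infection. Expect any gag positives to be contamination and confirmed prevalence to be zero, with 95% upper limits of roughly 3% for cancers and 7% for benign glands.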